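Seeing a small RNA near the top of a sucrose gradient, I might hastily call it free of ribosomes. According to my reading, it can simply have let go during lysis and spinning, while the ribosome peaks stay beautifully sharp. Sufficient formaldehyde beforehand keeps it aboard.

Rice leaves offer another false absence. Brief fixation followed by clearing gives transparent tissue, but certain fluorescent proteins go dark, possibly because too little fixative gets inside, and positive cells go uncounted. Both preparations pass their obvious quality check while losing the very thing sought.

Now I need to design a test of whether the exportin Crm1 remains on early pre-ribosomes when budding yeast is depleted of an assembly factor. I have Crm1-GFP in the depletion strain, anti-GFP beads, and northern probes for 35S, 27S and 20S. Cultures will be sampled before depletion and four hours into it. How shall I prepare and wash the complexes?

I too will be reading absence after lengthy handling. Binding and washing are my centrifuge run or clearing bath, Crm1's grip is the perishable part, and a strong bait band would be my handsome but irrelevant quality check. If both samples lost their RNA, I would miss any dependence on the factor.

I would ordinarily reach for Tris/acetate/magnesium with Triton. It works for assembly factors, but can reduce every Crm1-bound pre-rRNA to background, nucleolar 35S included. The reason is unknown, and my reading's emphasis on fixation doesn't transfer, since the known solution here is another buffer.

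I will break cycloheximide-treated cells in low-salt HEPES buffer. To 15 A260 units in 250 µl, I will add 500 µl of 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors but no Ran. NP-40 stays at 0.2% for two hours of cold binding and four washes. The undepleted sample must yield all three RNAs before I interpret the depleted one.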